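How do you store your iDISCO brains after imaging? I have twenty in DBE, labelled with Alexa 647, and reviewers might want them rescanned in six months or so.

Leave them in DBE, in the dark at room temperature. Alexa 647 is very stable in iDISCO samples, and six months should be no problem.

Give each brain its own glass vial with a PTFE-lined cap, filled to the top, because air encourages oxidation and turns the tissue amber. Polypropylene tubes also work, but DBE attacks polystyrene. Use fresh DBE rather than what's been sitting in the imaging chamber, and skip the fridge, since DBE can solidify near that temperature and condensation clouds the tissue. Stand the vials in a closed secondary container and label them in pencil, as stray DBE removes marker.

Check the levels every couple of months. If a brain turns cloudy, water is the likely cause. Take it through two or three hour-long changes of 100% methanol, then repeat the DCM and DBE steps. Ethyl cinnamate is a less hazardous alternative if your facility requires it, but otherwise I'd keep the medium unchanged.

Save the acquisition settings and a note of each brain's orientation now. If reviewers do ask, rescan one first and compare it with the original. Cell counts should hold up better than absolute brightness, so for intensity comparisons, rescan all the relevant groups together.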